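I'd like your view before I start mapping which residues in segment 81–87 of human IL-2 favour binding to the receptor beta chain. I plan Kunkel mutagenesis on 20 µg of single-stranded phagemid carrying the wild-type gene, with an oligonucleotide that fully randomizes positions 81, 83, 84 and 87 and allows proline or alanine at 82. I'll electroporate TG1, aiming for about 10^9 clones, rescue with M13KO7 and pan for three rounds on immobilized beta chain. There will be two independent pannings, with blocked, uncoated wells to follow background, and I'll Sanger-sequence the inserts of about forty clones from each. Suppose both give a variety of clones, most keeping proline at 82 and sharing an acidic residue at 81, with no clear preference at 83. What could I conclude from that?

The design encodes 320,000 proteins, or roughly two million DNA sequences with NNK codons, so 10^9 transformants cover it comfortably. Kunkel mutagenesis will leave some parental clones, but wild-type IL-2 has arginine at 81, so they cannot explain an acidic consensus there.

Unintended substitutions or deletions deserve consideration, since an accidental improvement could carry its neighbouring residues through selection. That would tend to produce one or a few dominant clones sharing the extra change. To explain the proposed result, accidents would have to accompany an acidic residue at 81 across many different sequences in both pannings, which is very unlikely. Frameshifts generally abolish display, and sequencing the whole insert will expose any recurring unplanned mutation.

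Panning also rewards folding and display, so an acidic residue could gain partly by putting more functional IL-2 on the phage. This is plausible enough to prevent reading enrichment as a measure of affinity, although the clones must still bind the target if recovery clearly exceeds that from uncoated wells. Position 81 lies at the beta chain interface, and the high-affinity variant H9 carries R81D, so a real contribution to binding is the likelier reading.

The result would support a preference for aspartate or glutamate at 81 in binding to the beta chain, since these would rise from roughly 6% of the designed library to a majority twice over. Proline appears favoured over alanine at 82, though it starts at about half, so the excess must be clear and should be counted without parental clones. Position 83 appears tolerant, although eighty sequences could miss a weak preference. The mapping can proceed as planned, and comparing purified R81D or R81E with wild type would establish how much affinity that change provides by itself.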